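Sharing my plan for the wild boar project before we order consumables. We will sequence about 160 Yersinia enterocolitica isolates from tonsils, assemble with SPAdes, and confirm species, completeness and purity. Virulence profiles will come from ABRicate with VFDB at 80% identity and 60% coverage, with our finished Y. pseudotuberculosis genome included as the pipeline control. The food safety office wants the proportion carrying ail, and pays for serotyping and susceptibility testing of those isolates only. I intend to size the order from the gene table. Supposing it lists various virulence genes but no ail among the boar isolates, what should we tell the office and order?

An absence of ail is biologically possible, because wild boar often carry biotype 1A, which usually lacks the gene. Yet tonsils can also harbour pathogenic biotypes, and some 1A strains carry ail, so zero among 160 calls for asking whether the search could have found it.

Poor assembly is an unlikely explanation. The gene is short and chromosomal, completeness is being checked, and 60% coverage is forgiving. Losing the virulence plasmid in culture would not remove it either. The other virulence hits show that the software ran.

Sequence identity is the harder problem. ABRicate compares nucleotides against a limited set of representative genes, and ail in Y. enterocolitica differs substantially from its counterpart in Y. pestis and Y. pseudotuberculosis, enough that a match between them could fail an 80% cutoff. If the installed database represents ail only by the latter type, every true carrier among the boar isolates could be missed. The Y. pseudotuberculosis control would still give an excellent hit, providing reassurance about the wrong sequence. Which version is installed cannot be established from the description, so this is a credible risk rather than a certainty, but it could wrongly cancel all the funded testing.

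The office should therefore hear that ail prevalence is still undetermined, and the order should wait for one brief reanalysis. Search the assemblies directly with Y. enterocolitica Ail using a translated search, checking that hits are ail rather than related proteins such as OmpX. Run a known positive Y. enterocolitica genome, such as strain 8081, through both searches as the control. Then order for the carriers found. If that control is detected and the isolates remain negative, report none of 160 and order no follow-up consumables.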